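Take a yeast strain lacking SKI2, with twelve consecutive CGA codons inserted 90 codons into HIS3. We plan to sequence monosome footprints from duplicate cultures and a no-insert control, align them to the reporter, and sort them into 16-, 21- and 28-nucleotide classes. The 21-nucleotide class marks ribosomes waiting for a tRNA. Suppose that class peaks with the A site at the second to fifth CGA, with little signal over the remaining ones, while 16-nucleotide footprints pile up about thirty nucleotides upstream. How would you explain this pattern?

I'll start with the rates. An ordinary yeast codon takes roughly a fifth of a second, whereas CGA is read by a scarce tRNA through an awkward inosine-adenine pair, and consecutive CGAs can hold a ribosome for many seconds or longer. If a new ribosome initiates roughly every five to ten seconds, a follower can arrive before the leader escapes. The 90 upstream codons give about 270 nucleotides, enough for around nine packed ribosomes, so there is room for a queue.

Next come the distances. Stacked ribosomes sit about 30 nucleotides apart, which puts the follower's A site roughly six to nine codons before the repeat. A 16-nucleotide footprint arises when the message ends at about the A site, so cutting there would produce the observed offset. Losing Ski2 preserves the cut 5' fragments, and further ribosomes can run to their ends.

Could the empty later codons be an alignment artefact? The repeat spans 36 nucleotides, so 21-mers wholly inside it cannot be placed uniquely and might be discarded. With the A site about 15 nucleotides from the read's 5' end, that affects roughly the sixth to tenth CGAs, so I would check the pooled count of pure-repeat reads. It could exaggerate the drop, but the early peaks are anchored in unique sequence, and the upstream pile independently places the main stall there. Monosome selection also loses nuclease-resistant disomes, which limits what peak heights mean but should not create this spacing.

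I would explain the pattern as stalling, collision and cleavage. Leading ribosomes wait with empty A sites at the second to fifth CGA, and most are probably removed before getting further. An endonuclease, most likely Cue2, cuts within the collided ribosome behind, giving the 16-mers one ribosome length upstream. This locates the cutting but does not measure what fraction of messages are cut.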